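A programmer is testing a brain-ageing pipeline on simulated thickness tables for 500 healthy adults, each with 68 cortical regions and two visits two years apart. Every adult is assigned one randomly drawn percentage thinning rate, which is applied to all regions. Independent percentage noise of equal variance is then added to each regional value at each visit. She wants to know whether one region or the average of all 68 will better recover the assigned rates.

In real cortices, regions thin at partly different rates, so averaging removes true slope variance along with error and gains little. Here each adult has a single rate, so ordinary averaging is right.

Write each regional percentage value as baseline + bt + e, where the rate b has variance S and the noise e has variance E. Differencing the visits and dividing by two years gives slope error variance 2E/4 = E/2. Regional reliability is therefore S/(S + E/2). Averaging preserves b and divides E by 68, giving S/(S + E/136). She should use the average.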